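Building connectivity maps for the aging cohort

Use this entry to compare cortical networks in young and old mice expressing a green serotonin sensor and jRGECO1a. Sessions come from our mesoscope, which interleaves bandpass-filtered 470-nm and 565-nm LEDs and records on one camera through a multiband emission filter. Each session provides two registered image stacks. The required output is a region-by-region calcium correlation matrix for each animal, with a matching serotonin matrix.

1. Compare each LED's whole spectrum with its filter's blocking range. Phosphor-converted 565-nm LEDs have a violet peak near 425 nm that can get through and excite the serotonin sensor. Mapping the red stack directly could then mistake green-sensor fluctuations for calcium connectivity.

2. Install a 450-nm longpass in the 565-nm excitation path. This is the essential step, because everything below assumes clean red frames.

3. Image a green-only mouse with and without the longpass, since there is no established size for this leak. A decrease beyond the filter's normal loss confirms it. Repeat any affected sessions.

4. Calibrate with both purified proteins and buffer at several powers and exposures, because crosstalk depends on the illumination energies. The blank-subtracted slope of off-peak against on-peak fluorescence at our settings gives C.

5. Calculate F470 − C(red) × F565 before ΔF/F. Blue light excites jRGECO1a directly, so expect several percent of its fluorescence in the green frames even with the longpass. Skip this if it is small beside the serotonin signal, because subtraction adds noise.

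6. Inspect the cross-correlation between channels, where a negative dip at zero lag suggests oversubtraction. Then build the matrices.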